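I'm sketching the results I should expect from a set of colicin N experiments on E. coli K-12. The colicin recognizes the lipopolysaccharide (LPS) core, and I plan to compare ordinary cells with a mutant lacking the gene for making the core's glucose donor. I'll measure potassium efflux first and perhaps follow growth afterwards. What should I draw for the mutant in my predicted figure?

First I need to add transferase deletions to the design, because the supply mutant won't give me a flat line. For ΔgalU I should draw efflux almost as strong as the parent's. Losing the donor's synthesis gene is not equivalent to losing the enzyme that attaches the sugar.

The flat lines belong to ΔwaaG and ΔwaaF, provided I use around 100 molecules per cell for seven minutes at 37°C. Colicin N doesn't bind specifically to LPS cut short before the first glucose, which probably accounts for them. ΔgalU may keep enough glucose-bearing LPS to respond, or ΔwaaG may lose more than glucose, such as phosphates or OmpF.

Growth needs a different sketch. There, ΔgalU and ΔwaaG are both partly sensitive, and ΔwaaG can seem dead for roughly three hours before it recovers. ΔwaaF is resistant, making it my first choice. I can't simply blame the readout for the difference, since time, medium and perhaps dose differ too. Running both assays under matched conditions would settle that.

My order of work will be this:

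1. I'll prepare the parent, ΔgalU, ΔwaaG and ΔwaaF on the same day at equal cell density.

2. I'll record each with colicin and with buffer alone, at the dose and for the duration I really intend to use.

3. Having confirmed a response in the parent, I'll judge each mutant against its own untreated trace.

4. If ΔgalU and ΔwaaG both stay at baseline, either is usable, and if both leak, neither is. If ΔgalU alone leaks, it is out as a control.

5. Given that split, I'll run an LPS gel before saying anything about glucose being unnecessary. Bands at the parent's full-core position would favour leakiness, while a lane without them would leave it open.

I'll pencil in ΔwaaF as the negative control and commit to it when colicin leaves its trace unchanged in my setup.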